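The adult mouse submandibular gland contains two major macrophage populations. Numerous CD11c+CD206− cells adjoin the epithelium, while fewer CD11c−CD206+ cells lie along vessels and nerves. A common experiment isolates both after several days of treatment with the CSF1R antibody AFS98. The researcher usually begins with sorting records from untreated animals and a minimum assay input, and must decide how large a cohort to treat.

Cohort size should be worked out for each population separately. Both require CSF1R to develop, but short blockade tests only what established cells need immediately, so their losses can differ. Total counts conceal this because the majority population dominates them.

Marked loss of CD11c+ cells is expected. Findings for CD206+ cells vary among laboratories. Relative sparing can follow 0.25 mg intravenously each day for three days, whereas marked loss can follow consecutive daily intraperitoneal doses of 2, 0.5 and 0.5 mg. Sex, timing and gating also differ, and no explanation has been tested. Every regimen therefore needs its own check.

First, obtain each subset's sorted yield from untreated mice of matching age. Second, assign both a provisional retained fraction of 0.05–0.2, purely for budgeting. Third, apply the following formula to each, rounding up and adopting the higher result.

Mice per replicate = required cells × safety factor ÷ (baseline yield × retained fraction).

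Suppose that baselines are 40,000 and 5,000, the assay needs 2,000 cells, and the safety factor is 2. At a retention of 0.05, the abundant subset requires two mice and the rare one sixteen. Were the rare subset's retention 0.8, it would require just one, and the abundant subset would set the pool at two.

Fourth, and most importantly, resolve this uncertainty with a few treated and isotype animals. Use absolute numbers per gland, since percentages can climb without any expansion. Fifth, stain sections for IBA1 or F4/80 with CD163 or CD206 to separate true loss from incomplete extraction.

Only when both measurements confirm sparing can blockade be used to probe subset function. A defect shared with ablation of both populations then implicates the antibody-sensitive cells, although the others may contribute. Spared cells may still be transcriptionally altered, and their survival should not be extrapolated to other tissues, other ages or longer courses.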